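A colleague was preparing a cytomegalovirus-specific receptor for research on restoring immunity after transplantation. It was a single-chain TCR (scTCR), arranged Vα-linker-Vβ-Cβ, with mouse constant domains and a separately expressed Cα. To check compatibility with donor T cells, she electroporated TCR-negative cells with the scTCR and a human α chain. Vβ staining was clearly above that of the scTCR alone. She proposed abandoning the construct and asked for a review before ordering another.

The experiment cannot support that decision. Her α chain had nothing else to bind, and under those conditions almost any α will do this. Donor cells contain β chains that take up α, and her added Cα will compete for the scTCR. Supplying β alone may remove most of the signal.

She should first make a CDR3α point mutant that still expresses with Cα but loses multimer binding. If intact parental α restores binding, its Vα has displaced the construct's own, an exchange that could generate new specificities. The original construct cannot distinguish this from simply borrowing Cα.

Both versions then need five conditions: alone, plus Cα, plus α, plus α and full-length β, and plus α and Cα with and without β. She should try parental α and several unrelated human ones, avoiding murinized chains that favor mouse Cβ. The β must be nonparental and from a different Vβ family.

The useful stains are cognate multimer and the scTCR's Vβ. Ordinary αβ pairs make CD3 uninformative, and supplied Cα does the same to Vβ. An unvalidated Vβ index is (signal with α and β − signal alone)/(signal with Cα − signal alone). There is no pass mark, so replicates must show which differences matter. A good construct combines a low index, little restored binding, and strong unsilenced binding with α and Cα present.

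Even a clean result needs confirmation in primary T cells, using mutant plus parental α against mutant plus Cα. Functional tests should include a peptide titration and naturally processed antigen, since saturating peptide inflates the effect. Persistent replacement warrants trying a disulfide from Vα to the linker's C-terminal end, though that leaves Cα borrowing.

This approach rests on sparse evidence, does not cover CD3ζ fusions, and cannot show that her receptor is safe for patients.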